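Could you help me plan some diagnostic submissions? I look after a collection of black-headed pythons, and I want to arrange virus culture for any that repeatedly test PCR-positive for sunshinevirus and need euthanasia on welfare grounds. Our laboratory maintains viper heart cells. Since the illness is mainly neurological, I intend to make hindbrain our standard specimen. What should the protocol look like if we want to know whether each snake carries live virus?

Most people would start with hindbrain, expecting the damaged organ to be the best source. In carpet pythons about 4–12 months into infection with one laboratory isolate, that choice fails. The brain has the most consistent lesions, yet its supernatant yields no virus on viper heart cells. Liver and kidney from inoculated animals often yield it, and high-load oral-cloacal swabs do within roughly the first eight months. Your species and naturally acquired infections fall outside those conditions, so let your first few cases choose the standard specimen.

1. While each positive snake is alive, take weekly oral-cloacal swabs into 3 mL of sterile phosphate-buffered saline. Measure the load by quantitative PCR (qPCR), and culture the richest fluids after passing them through a 0.45 µm filter to limit contamination. Swabs matter here because liver and kidney can fail after infection by contact.

2. At necropsy, take hindbrain, pooled liver and kidney, and a swab collected that same day. Culture the three separately. This is the most important step, because it compares specimens from one animal at one stage of infection.

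3. Fix some brain and confirm lesions histologically, so that you know you tested a damaged organ. Reserve some for qPCR and viral staining.

4. Run positive and uninfected controls alongside the specimens.

5. Count a culture as positive only when it shows fused cells, called syncytia, and qPCR confirms the virus.

The comparison tells you which specimen works, though it cannot tell you why. If everything is negative, it is inconclusive, and you should keep submitting all three without declaring any snake uninfected. If hindbrain succeeds at least as often as the others, keep your original plan. If damaged hindbrain fails while swabs or liver and kidney succeed, make the successful specimens your standard submission.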